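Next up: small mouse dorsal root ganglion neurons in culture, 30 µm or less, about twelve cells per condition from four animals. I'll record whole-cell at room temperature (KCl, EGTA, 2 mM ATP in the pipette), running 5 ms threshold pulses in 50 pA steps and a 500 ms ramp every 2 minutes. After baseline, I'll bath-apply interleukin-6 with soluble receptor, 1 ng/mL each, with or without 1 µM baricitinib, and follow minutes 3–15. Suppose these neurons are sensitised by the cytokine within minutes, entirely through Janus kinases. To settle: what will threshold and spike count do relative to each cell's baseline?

I first wonder whether whole-cell dialysis removes the pathway before it acts. Small solutes exchange within roughly a minute or two, but large proteins take roughly tens of minutes in cells this size. Janus kinases are bound to membrane receptors, and the pipette supplies ATP, so I expect some late weakening at most.

Next I compare the doses. The cytokine is roughly 45 pM and its receptor roughly 20 pM, so little complex forms, but sensitisation is given and the bath will not run out. Baricitinib at 1 µM is roughly twenty times its usual cellular half-inhibitory concentration, which already reflects competition with millimolar ATP. It should enter within minutes, so any escape should be early and brief.

Finally, I check resolution. With 5 ms pulses, threshold is probably a few hundred picoamperes, so a 20–30% fall would be one or two 50 pA steps. Smaller changes could be missed in individual cells, but the ramp provides a second measure.

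I expect interleukin-6 with its receptor to lower threshold current and raise ramp spike count relative to baseline over minutes 3–15, though not equally in every cell. With baricitinib, both should stay near baseline.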